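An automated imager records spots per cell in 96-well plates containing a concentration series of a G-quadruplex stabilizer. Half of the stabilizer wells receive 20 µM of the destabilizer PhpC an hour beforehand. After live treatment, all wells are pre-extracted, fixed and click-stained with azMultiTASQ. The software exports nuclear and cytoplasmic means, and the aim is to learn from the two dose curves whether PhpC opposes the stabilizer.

Let V be one compartment's mean count with vehicle. A given stabilizer dose multiplies it by a, so L = aV. PhpC alone multiplies it by b, so P = bV. With both present, write PL = abRV, where R describes how PhpC changes the stabilizer's fold effect.

Comparing the curves directly gives PL/L = bR, which equals R only if b is one. With this staining, b can be about 1.5 in nuclei and four to five in cytoplasm. If b were four, halving the stabilizer's fold effect would still double the count. These sizes are tentative, so every plate needs vehicle and PhpC-only wells to measure and report b.

Eliminating b gives R = (PL/P)/(L/V). In other words, divide each curve by its own zero-stabilizer value before comparing them. At the lowest subtoxic dose that reliably raises L/V above one, test whether log R is negative across independent experiments.

If the compounds merely added foci independently, R would also fall below one. Therefore, also require PL − P < L − V, and verify that the imager still resolves crowded spots.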